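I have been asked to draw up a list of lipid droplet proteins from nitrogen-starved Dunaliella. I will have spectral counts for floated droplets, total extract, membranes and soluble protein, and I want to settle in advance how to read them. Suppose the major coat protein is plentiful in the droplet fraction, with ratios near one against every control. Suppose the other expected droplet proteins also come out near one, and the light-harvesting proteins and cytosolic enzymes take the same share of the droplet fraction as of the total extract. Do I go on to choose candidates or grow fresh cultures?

A flat coat protein would not be enough to make me start over. The major droplet protein of Lobosphaera incisa is essentially unenriched in a usable preparation, yet its fusion reaches droplets in tobacco pollen tubes. There, however, other droplet proteins are clearly enriched. In my case they would be flat too, and the chloroplast and cytosolic markers would be undepleted. Nothing would show that I had separated anything, and plenty of coat protein does not demonstrate purification. With those counts, the ordinary reading is right. I will grow fresh cultures and repeat the isolation.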